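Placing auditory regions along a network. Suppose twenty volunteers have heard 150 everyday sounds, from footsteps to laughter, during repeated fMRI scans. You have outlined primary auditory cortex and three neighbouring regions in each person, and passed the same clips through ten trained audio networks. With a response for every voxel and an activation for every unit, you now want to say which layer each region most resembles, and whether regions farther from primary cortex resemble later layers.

It is tempting to choose one score, find the winning layers and bootstrap the volunteers. Yet winners can repeat almost perfectly in new listeners and still shift substantially under another score. Regression reweights units and can overlook features absent from the brain. Representational similarity analysis (RSA) lets those features count against a layer. Neither is known to be correct, so use both.

First, fit cross-validated ridge models and take each region's median best layer over voxels. Then compute pairwise sound dissimilarities, one minus Pearson's r, and find the layer with the highest Spearman correlation to each region. Keep networks that beat a filterbank baseline, convert winners to (index − 1)/(layers − 1), and average over volunteers.

Now correlate these depths across network-region pairs, both between metrics and, for each metric, between two groups of ten volunteers. A metric that disagrees with itself is noisy. Metrics that agree with themselves far better than with each other are giving different answers, and further scanning is unlikely to reconcile them.

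Name a layer only where they coincide. Test regional ordering separately under each, since "non-primary lies deeper than primary" may be all that survives.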